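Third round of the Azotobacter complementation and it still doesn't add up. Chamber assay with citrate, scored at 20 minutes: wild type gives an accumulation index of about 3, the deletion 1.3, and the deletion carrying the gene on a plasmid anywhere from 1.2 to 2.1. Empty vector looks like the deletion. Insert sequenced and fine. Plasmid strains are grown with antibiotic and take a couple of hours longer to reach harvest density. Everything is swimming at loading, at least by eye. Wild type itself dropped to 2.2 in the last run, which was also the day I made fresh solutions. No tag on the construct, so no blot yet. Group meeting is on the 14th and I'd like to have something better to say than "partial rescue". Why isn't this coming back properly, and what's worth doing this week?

My best bet is uneven expression or plasmid loss, compounded by antibiotic stress. Polarity on a downstream gene comes next. The wild-type drop also suggests assay drift, so remake the citrate and buffer, check pH, and compare with the old solutions if available.

This week, run wild type and deletion, each with empty vector and with the gene plasmid, using three independent cultures. Omit antibiotic from the final growth, match harvest density, measure swimming speed, and plate with and without selection.

Fewer resistant colonies means plasmid loss. If empty vector lowers wild type, suspect burden; if only the gene does, suspect overexpression. If neither does, check the gene and its downstream neighbour by RT-qPCR.

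For the 14th, show each run against its same-day wild type. The fallback is single-copy chromosomal complementation from the native promoter.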